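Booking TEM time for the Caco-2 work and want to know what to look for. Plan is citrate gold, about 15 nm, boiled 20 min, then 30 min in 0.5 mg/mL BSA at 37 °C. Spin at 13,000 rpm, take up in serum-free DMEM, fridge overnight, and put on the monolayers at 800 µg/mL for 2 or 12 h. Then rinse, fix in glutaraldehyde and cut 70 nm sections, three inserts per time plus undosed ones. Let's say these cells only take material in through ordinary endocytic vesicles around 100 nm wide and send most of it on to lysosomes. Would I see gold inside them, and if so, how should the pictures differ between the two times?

Yes, you should see gold inside them. At 2 h, expect dark dots among the microvilli and a few, singly or in small groups, in apical vesicles and early endosomes. By 12 h there should be more, mostly clustered in multivesicular bodies and dense lysosomes deeper in the cell, often above the nucleus. The cytosol and nuclei should be essentially empty.

The particles would be excluded if they clumped beyond 100 nm, as bare citrate gold would in DMEM. But you add BSA before the salt, and that coat should keep them dispersed through the spin and the night in the fridge. At roughly 25 nm including protein, they fit easily. Your dose is also generous, at around 2 × 10¹³ particles per mL, and lysosomes can't readily break gold down, so it accumulates.

Each section samples under 1% of a cell, so survey plenty of profiles per insert, especially at 2 h. Count uniform 15 nm dots within membranes, using the undosed sections to recognize stain deposits.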